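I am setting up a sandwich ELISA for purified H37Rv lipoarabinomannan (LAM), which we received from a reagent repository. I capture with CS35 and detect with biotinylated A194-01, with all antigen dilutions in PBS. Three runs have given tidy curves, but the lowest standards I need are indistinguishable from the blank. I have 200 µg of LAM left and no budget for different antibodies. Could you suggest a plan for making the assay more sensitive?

The change most likely to help is mild alkaline deacylation of your LAM. Expect the curve to plateau at roughly an eighth to a tenth of the present concentration.

Many native arabinan termini carry succinate within the region your antibodies recognize, which probably blocks binding. Longer color development would leave those sites hidden, whereas base cleaves the esters and spares the sugar linkages. It also removes the anchor's fatty acids, so do not judge the product by coating it onto plastic. It will probably adsorb poorly, a handicap that antibody capture avoids.

1. Set aside two 50 µg portions.
2. Add an equal volume of 0.5 N NaOH to one and hold it at 37 °C. Two hours is a conventional starting point, so withdraw samples at 30, 60 and 120 minutes and later adopt the shortest time giving the whole effect.
3. Neutralize each sample with equimolar acid and desalt.
4. Give the other portion premixed acid and base, with otherwise identical handling. Match all samples by recovered carbohydrate so that losses do not distort the comparison.
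5. Coat CS35 at 10 µg/mL and block with 1% BSA.
6. Make twofold dilutions in PBS from about 12.5 ng/mL, taking treated samples three or four steps further. Extend any series lacking a baseline or plateau.
7. Incubate for 90 minutes at room temperature. Detect with 250 ng/mL biotinylated A194-01 and then streptavidin-HRP, washing between reagents.
8. Fit the curves and divide the native EC50 by the treated EC50. Separately, find where each crosses the blank mean plus three standard deviations, since earlier saturation does not guarantee an equally improved detection limit.

If nothing shifts, recheck recovery. Should you obtain enough material for proton NMR, look for loss of the succinate signals near 2.4–2.6 ppm.

Unmasking is an inference, and aggregate dispersal may contribute. The benefit is unproven in urine or serum, so repeat the comparison before moving beyond buffer.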